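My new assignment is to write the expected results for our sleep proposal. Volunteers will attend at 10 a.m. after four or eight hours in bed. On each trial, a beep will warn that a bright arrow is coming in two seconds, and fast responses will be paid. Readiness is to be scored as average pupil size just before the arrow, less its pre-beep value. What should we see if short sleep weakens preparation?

The obvious answer is a smaller average, but that assumes the gauge keeps pace with what it measures. If the input arrives late and the gauge fills slowly, strong and weak inputs look much alike at first. They differ mainly in how quickly the reading is changing.

Because the beep gives exact notice, even rested volunteers will probably hold off until the arrow is nearly due. Their extra effort would have added little diameter by then. Sleepy pupils also fluctuate slowly, which probably makes an earlier reference value less useful. Our score could come out similar on both mornings, and we would wrongly declare preparation resistant to sleep loss.

I'll write the prediction in terms of dilation rate, the better measure of effort ahead of a predictable target: short sleep should flatten the ramp, while mean size may show little or nothing. The usual fit runs from about 700 ms before onset to 300 ms after, but our bright arrow could trigger a light reflex, so I'll stop at 200 ms. We'll confirm the starting point on both sessions averaged together, then fit one line per person per session. Since I'm extrapolating to tired participants, I'll specify checks that the ramp is approximately linear and that shallower slopes go with slower responses.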